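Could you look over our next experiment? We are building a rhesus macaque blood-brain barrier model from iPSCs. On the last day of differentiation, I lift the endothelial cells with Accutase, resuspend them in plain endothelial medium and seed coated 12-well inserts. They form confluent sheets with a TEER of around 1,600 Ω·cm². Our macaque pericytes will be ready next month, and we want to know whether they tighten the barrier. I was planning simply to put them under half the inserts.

Change the seeding step first by adding 10 µM Y-27632, a ROCK inhibitor, even though your cells were never frozen. It helps dissociated cells attach and spread. Human iPSC-derived brain endothelium plated without it can lose half its TEER while remaining confluent. Pericytes restore that loss, so your comparison could mistake repair for barrier induction.

The evidence is limited and comes from human cells, so check it in macaque as follows.

1. Split one suspension, and seed half with inhibitor and half without.
2. After 24 hours, replace the medium in both compartments with inhibitor-free endothelial medium.
3. Then move half of each group over pericytes, at about one per five endothelial cells. Keep everything in endothelial medium.
4. Read duplicate inserts daily for a week, across at least three differentiations. TEER is (resistance − blank resistance) × filter area.

If pericytes only bring untreated cells up to the treated monoculture, they are rescuing plating stress. If they lift TEER above a high, stable, treated monoculture, you have support for additional tightening.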